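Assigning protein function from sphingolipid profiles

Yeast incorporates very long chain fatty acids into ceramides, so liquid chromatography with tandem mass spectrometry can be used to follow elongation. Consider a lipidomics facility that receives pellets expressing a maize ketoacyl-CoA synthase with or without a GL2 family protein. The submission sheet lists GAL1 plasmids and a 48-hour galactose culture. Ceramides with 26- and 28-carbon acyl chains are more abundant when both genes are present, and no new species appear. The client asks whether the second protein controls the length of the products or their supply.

Profiles like these arise in two stages: the cells make fatty acids under a particular culture regime, and the instrument then measures those incorporated into lipids. Greater sensitivity cannot recover a chain that the cells never made. Under galactose induction, maize synthase and accessory pairs can raise output yet stop at the host's limit of 28 carbons, although they can reach 30 under other conditions. The submitted pellets therefore cannot settle the client's question, and the most useful action is to request new cultures.

1. Have both genes placed behind the constitutive GPD (TDH3) promoter on high-copy plasmids, using a synthase closely related to CER6.
2. Specify a wild-type diploid with its own elongase intact. Haploid elongase mutants may show no extension even when the introduced genes are expressed.
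3. Ask for 72 hours of growth at 30°C in selective glucose medium. Promoter, carbon source and duration should all change, since the decisive factor has not been identified.
4. Obtain replicate cultures of the pair, the empty-vector control and both single-gene controls.
5. Make sure the acquisition method covers acyl chains of 30 carbons and longer. Also analyze total fatty acids, since a new product need not enter ceramides, and verify trace detection with standards.
6. Tabulate abundance and maximum length separately. A longer chain found only with both genes is evidence of extension.
7. Repeat the comparison in another diploid background.

If the client needs to know why the regimes differ, compare GAL1 on galactose with GPD on each sugar, sampling at both 48 and 72 hours.

The interim report should list the promoter, medium, time and strain, and explain that these may have concealed longer products. Even a positive repeat describes a mixture of plant and yeast machinery. Maize itself reaches about 34 carbons, so the final assignment needs support from plant genetics.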